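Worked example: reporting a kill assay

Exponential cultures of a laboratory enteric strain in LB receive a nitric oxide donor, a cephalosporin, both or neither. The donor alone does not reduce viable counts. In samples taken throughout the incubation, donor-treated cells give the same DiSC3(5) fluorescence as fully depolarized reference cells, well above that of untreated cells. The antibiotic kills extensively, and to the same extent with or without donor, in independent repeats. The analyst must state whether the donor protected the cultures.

A negative result in rich broth deserves suspicion when the cells may have stayed energized. Enteric bacteria appear able to draw on fermentation or alternative electron acceptors there, preserving the proton motive force associated with β-lactam killing. In that circumstance, the same dose should be retested in minimal glucose medium before the result is accepted.

Here, the fluorescence matched the depolarized reference for the whole incubation. The broth did not preserve the membrane potential, so inadequate depolarization cannot explain the lack of protection. The ordinary reading of the counts stands.

For every arm, obtain the surviving fraction by dividing the final viable count by the initial one. Divide the fraction for the combination by that for the cephalosporin, and take the base-ten logarithm. Equal killing gives a value near zero, which should be presented with its spread across repeats.

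The report should say that the donor gave no detectable protection against this cephalosporin in LB at the concentrations tested, despite sustained depolarization. This argues against tolerance through depolarization for this strain and drug.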